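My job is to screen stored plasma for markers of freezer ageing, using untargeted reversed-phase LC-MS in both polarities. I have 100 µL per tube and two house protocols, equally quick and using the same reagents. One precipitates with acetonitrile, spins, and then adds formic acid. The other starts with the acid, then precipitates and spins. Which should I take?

Both involve an irreversible discard, so I should ask what is in it at that moment. If the rejected part is special, everything downstream describes a skewed remainder. Population geneticists run into this when they drop very common variants: without recombination, they can lose the evidence that harmful mutations rode along with beneficial ones, and overestimate adaptation.

They can at least restore their data. My pellet goes in the bin, probably with hydrophobic metabolites still on their carrier proteins. The first protocol would leave weaker, noisier peaks, and I might dismiss useful markers.

I'll take the second, and check its dose, which I couldn't have reasoned out. Plasma needs to reach 1% (v/v) formic acid before the solvent, and lower levels fall short. That lifts signal in both polarities and tightens replicates mainly in positive mode, whereas acidifying the finished extract recovers no intensity. For each tube, that means 11.1 µL of 10% acid, 30 seconds of vortexing, and about 445 µL of cold acetonitrile.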